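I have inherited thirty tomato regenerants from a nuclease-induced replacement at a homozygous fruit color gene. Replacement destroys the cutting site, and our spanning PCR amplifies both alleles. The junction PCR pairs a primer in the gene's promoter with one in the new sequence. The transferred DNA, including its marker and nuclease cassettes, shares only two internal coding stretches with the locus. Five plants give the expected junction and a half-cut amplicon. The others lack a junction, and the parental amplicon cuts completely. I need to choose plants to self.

I will self the five half-cut plants with the expected junction, treating them as candidate heterozygotes.

That pattern would worry me if the construct carried the target's promoter anywhere. Donor copies could then recombine, assemble the junction themselves and integrate at random. In that case I would favor fully resistant plants with a junction of any size. Here, however, the shared sequence is all coding, and no cassette supplies the promoter where my outer primer binds. The donor cannot build this junction alone, so the ordinary reading is reasonable and I have no cause to rerank the plants.

I will sow twelve seeds per parent. For a nonchimeric heterozygote, the chance of at least one replacement homozygote is 1 − 0.75^12, or about 97%. I want seedlings that keep the junction, lack the original allele and show only the replacement when I sequence the spanning product. This routine progeny test, followed by blotting and long-range PCR across both ends, will also address chimerism and ectopic targeting.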